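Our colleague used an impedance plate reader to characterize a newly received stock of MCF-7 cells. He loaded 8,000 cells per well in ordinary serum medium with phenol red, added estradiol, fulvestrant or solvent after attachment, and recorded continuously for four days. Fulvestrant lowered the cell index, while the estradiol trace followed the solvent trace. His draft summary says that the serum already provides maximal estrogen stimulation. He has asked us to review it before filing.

Filing this summary could wrongly label the cells as unable to respond to more estradiol. Fulvestrant inhibition suggests that the receptor supports growth, but it does not demonstrate saturation. Medium with 10% serum holds only about 7 pM estradiol. More likely, the crowded cells conditioned their medium during the recording, which masked stimulation.

He should repeat the run at roughly 10,000 cells/mL. After overnight attachment, he should pause recording, withdraw essentially all the medium without touching the electrodes, and promptly refill with warm medium containing 1 nM estradiol or matched solvent. Every well needs that same exchange every 24 hours. Injecting more hormone or adding medium on top would not remove the accumulated factors.

Evidence for this remedy is limited and comes mainly from MTT assays, so he should compare exchanged and untouched wells at two densities. At an intermediate and a final time, away from feeding disturbances, he should divide each blank-corrected signal by its own blank-corrected vehicle. Cell counts should confirm the result, because impedance also reflects shape and adhesion. Fulvestrant may inhibit less under the new conditions.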